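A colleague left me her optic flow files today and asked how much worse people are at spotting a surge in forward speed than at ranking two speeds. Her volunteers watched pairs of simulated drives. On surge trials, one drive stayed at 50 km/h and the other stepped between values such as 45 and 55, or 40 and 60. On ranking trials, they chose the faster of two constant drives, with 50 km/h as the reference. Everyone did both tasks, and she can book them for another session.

What could a volunteer use to answer? A drive going from 40 to 60 ends just 10 above the reference. Someone with an ordinary Weber fraction of 0.20 could reach threshold there by comparing endings alone. Yet the total step would score them as 20/50 = 0.40, or 20/40 = 0.50 against starting speed. I would have manufactured a deficit, so the scale matters most.

1. I will fit each person's surge accuracy against d = v_end − 50 and their ranking accuracy against Δ = v_test − 50. I will read both at 75% correct, using simulated road speed throughout and never mixing in retinal speed.

2. I will plot d/50 next to Δ/50. The total step, 2d, gets a separate, labelled analysis. A gap found only there cannot establish poorer sensitivity.

3. I will estimate d/Δ within people, with a confidence interval. Assuming independent Gaussian noise σ on each speed estimate, ranking gives d′ = Δ/(√2σ). Comparing endings gives d/(√2σ), predicting a ratio of 1. Comparing the change within each drive gives 2d/(2σ), predicting 0.71, which still makes the total step 1.41 times Δ. A ratio reliably above 1 would point to a cost beyond scoring.

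4. I need to check the ranking task, since distance or duration covaries with speed. I will ask her to interleave equal-speed catch trials in which one drive lasts longer and goes farther, then run a binomial test against 50%. Calling the longer drive faster suggests reliance on distance, while avoiding it suggests duration.

5. I will word the conclusion cautiously. Evidence about which strategy people really use is thin, and matching thresholds would not prove they compared endings. To isolate perception of the surge itself, she should vary base speed between drives enough to make start and end comparisons useless. My end-speed prediction would then no longer apply directly.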